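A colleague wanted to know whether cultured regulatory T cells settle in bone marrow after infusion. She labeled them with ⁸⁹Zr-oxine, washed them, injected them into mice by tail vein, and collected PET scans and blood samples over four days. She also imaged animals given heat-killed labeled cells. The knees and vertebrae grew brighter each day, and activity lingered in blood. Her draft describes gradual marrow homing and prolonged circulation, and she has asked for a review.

The usual approach treats radioactivity as a cell count, but dying cells release ⁸⁹Zr, which circulates and deposits in bone. That alone could produce both findings. Her killed-cell control can expose the false signal but cannot remove it. She should repeat the experiment with a chelator that gets the released metal excreted.

1. Use deferoxamine at 50 mg/kg intramuscularly, since it is poorly absorbed orally. Deferiprone is the better choice for ⁶⁸Ga, but not for zirconium.
2. Start 30 minutes before the cells and continue three times daily until the last scan. This schedule matters most, because leakage continues and zirconium is hard to remove from bone. Obtain animal approval for the injections and alternate legs.
3. Keep a labeled-cell group without chelator. The difference estimates removable background. Expect little separation for four hours, then rising bone signal without chelator and falling signal after about a day with it. Lung curves should match, although spleen may read somewhat lower.
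4. Compare label retention by live cells in deferoxamine and buffer, at 30 minutes and longer, with detergent-lysed cells as a release control. Live cells appear to keep their label, but she should confirm this for hers.
5. Give free ⁸⁹Zr with and without deferoxamine to measure residual background, because clearance is incomplete.
6. Run donor-specific qPCR on blood. Convert it to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation can look excellent despite a severalfold error.
7. Count marrow separately from bone at necropsy. True homing should survive chelation.

The evidence is limited to small, short mouse experiments, with qPCR validation only in blood, so she should pilot longer courses for tolerability. Remaining signal may include engulfed debris and does not prove viability. Chelation may be unsuitable if kidney function is impaired or iron depletion alters her cells' behavior.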